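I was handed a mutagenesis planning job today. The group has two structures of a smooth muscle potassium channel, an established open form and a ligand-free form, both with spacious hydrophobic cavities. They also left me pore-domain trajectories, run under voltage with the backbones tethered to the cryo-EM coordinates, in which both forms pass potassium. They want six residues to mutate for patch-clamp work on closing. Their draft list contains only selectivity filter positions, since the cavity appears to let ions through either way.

The list depends on having ruled out a cavity gate, and these runs cannot do that. Tethers stop the inner helices from drawing together and turning hydrophobic side chains inward. A pore that would otherwise dry can stay wet and carry a full current. I need to see it move freely before anyone orders primers.

First, I will minimize both forms and give them about 50 ns with the backbone restrained at 1000 kJ/mol/nm² to fill the cavities. Then comes the essential change: every protein position restraint goes, and stays off. I will run at least 200 ns with no field, extending until water counts, Cα separations of opposite helices, lining side-chain orientations and hinge hydrogen bonds stop drifting.

Each form then gets five to ten replicas of around 1 µs at 300 mV in 1 M KCl. I will set E = V/Lz from the box height and convert N net crossings over time t with I = Ne/t.

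I will believe a contraction only if it is small, recurs, spares the open form and preserves the tetramer. If lipids slip between subunits, I will report that and add cavity dummy atoms that weakly repel only tail carbons, checking water and current against unmodified replicas that stayed lipid-free. Hydration should also look similar at 150 mV and 0.15 M salt.

If the ligand-free form loses much of its water and most of its current relative to the open one, I will prioritize residues that turn inward and those whose hinge bonds change. I do not need a completely dry cavity for that. If it keeps conducting, the filter positions remain reasonable candidates, although these runs may not settle filter gating.

The group will get deposited and relaxed models separately. I cannot prove that the relaxed one is the physiological closed state, so their recordings will be a real test.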